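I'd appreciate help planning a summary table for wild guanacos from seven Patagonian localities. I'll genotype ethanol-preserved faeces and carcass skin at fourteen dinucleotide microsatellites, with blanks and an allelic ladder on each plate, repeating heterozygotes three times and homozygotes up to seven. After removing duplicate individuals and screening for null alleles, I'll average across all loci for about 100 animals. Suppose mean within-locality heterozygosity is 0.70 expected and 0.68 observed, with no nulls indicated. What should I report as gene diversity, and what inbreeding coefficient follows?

Gene diversity is expected heterozygosity, and the inbreeding coefficient is the proportional shortfall of observed heterozygosity against it. Using within-locality values is right, because it keeps differences among localities from appearing as inbreeding.

Could loci out of Hardy-Weinberg proportions distort the average? They would have to reflect genotyping faults large enough to shift allele frequencies appreciably. Your repeat PCRs guard against dropout and false alleles, no nulls are indicated, and the overall deficit is only 0.02. Expected heterozygosity is also calculated from allele frequencies, so a departure in genotype proportions does not itself invalidate it, and any one locus contributes only a fourteenth of the mean. Nothing here calls for dropping markers.

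Report mean within-locality gene diversity as **He = 0.70**, alongside Ho = 0.68, with sample sizes and standard errors across loci. The inbreeding coefficient is **FIS = 1 − 0.68/0.70 ≈ 0.03**, a slight heterozygote deficit consistent with approximately random mating within localities.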